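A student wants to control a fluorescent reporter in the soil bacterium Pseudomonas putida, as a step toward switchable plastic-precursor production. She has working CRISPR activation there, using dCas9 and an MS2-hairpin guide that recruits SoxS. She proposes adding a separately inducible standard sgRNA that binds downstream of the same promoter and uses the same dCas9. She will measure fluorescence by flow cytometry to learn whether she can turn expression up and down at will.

The telling detail is that two differently built guides, one with an MS2 scaffold and one without, will share dCas9.

**1. Why might simply adding the sgRNA fall short?**

In E. coli plasmid reporter circuits, inducing a plain sgRNA strongly lowers scaffold-driven activation, even if it has no target. When both guides address one gene, activation is very weak before the sgRNA is even induced. She could therefore lose her high state, or mistake lost activation for repression at the intended site. Competition for dCas9 and leaky expression are possible explanations, but neither is proven. Results are not uniform across labs, and she must find out whether P. putida behaves this way.

**2. What should she build?**

She should copy her activating guide's scaffold onto the repressing guide and let binding position determine function. In E. coli, this restores activation and removes the targetless interference, and a scaffolded guide downstream of the promoter represses even though it recruits SoxS. A workable arrangement there is the b2 scaffold with one 3′ MS2 hairpin, strongly expressed MCP-SoxS and an activation site 81 bases upstream of the transcription start. She can keep the activation site that already works in her host. She should not count on more dCas9, whose benefit is unproven and which is toxic at high levels.

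**3. How does she decide whether it works?**

First, she makes a control with both guides but no repression site. Second, she measures median fluorescence in both strains with neither guide induced, each alone and both together. Third, she looks for two failures: activation in the control dropping when the repressing guide is induced, and the full circuit activating much less than the control while that guide is uninduced. Finally, she checks that the off state is low enough, since scaffolded guides cannot be assumed to repress as strongly as plain ones.

She should start with matched scaffolds and move on to production genes only after passing these checks, repeating them on those genes.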